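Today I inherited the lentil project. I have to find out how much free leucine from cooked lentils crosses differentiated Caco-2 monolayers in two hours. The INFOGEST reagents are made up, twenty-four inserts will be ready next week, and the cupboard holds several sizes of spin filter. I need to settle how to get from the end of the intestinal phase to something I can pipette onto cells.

Choosing the 3 kDa filter matters most. I'm tempted by 10 kDa because it stops intact enzymes, but that filtrate drops resistance steeply at 1:10, and a normal MTT would falsely reassure me while leucine slipped between cells.

I'll carry a water digest through everything. Working at 4°C, I'll clarify at 4,500 × g for 10 minutes and ultrafilter at 4,000 × g for 60, checking leucine recovery. Then I'll filter at 0.22 µm and freeze at −80°C.

A 1:10 dilution should generally be tolerated, whereas 1:5 would need its own test with lentils. The usual serum-free, phenol red-free DMEM contains leucine, though, so I need a simpler buffer. That means revalidating the barrier, particularly if calcium is low.

Other groups have had mixed results, so I'll check this in a two-hour pilot. I'll take resistance after exposure over resistance before, and divide by that ratio in buffer-only wells. I want at least 80% there and for viability. If I fall short, I'll dilute further, with the water digest showing whether digestive fluids are to blame.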